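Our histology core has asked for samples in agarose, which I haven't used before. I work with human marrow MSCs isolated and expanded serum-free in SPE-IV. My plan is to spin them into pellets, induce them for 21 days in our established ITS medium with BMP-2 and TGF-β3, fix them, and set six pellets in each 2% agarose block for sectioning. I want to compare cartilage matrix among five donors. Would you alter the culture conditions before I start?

No, your established conditions suit this experiment. Agarose becomes a concern when living marrow MSCs, expanded without serum, are dispersed in the gel and cultured there. They can then die in a medium that works for pellets, which is the reason for including 5% SPE-IV during induction in gels. Your cells spend all 21 days as pellets and are fixed before they touch agarose, so they have no need of that supplement.

Start every pellet with the same number of cells, match passage number across donors, and prepare several replicates for each. Use the same growth factor lots and your normal feeding schedule. At harvest, fix all pellets for the same time, rinse them, and arrange them at one depth in the agarose, keeping a map of their positions.

Ask the core for sections near the center of each pellet. Stain all donors together with Safranin O or Alcian blue, and immunostain neighboring sections for type II collagen. Image them with identical settings so that you can compare the donors fairly.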